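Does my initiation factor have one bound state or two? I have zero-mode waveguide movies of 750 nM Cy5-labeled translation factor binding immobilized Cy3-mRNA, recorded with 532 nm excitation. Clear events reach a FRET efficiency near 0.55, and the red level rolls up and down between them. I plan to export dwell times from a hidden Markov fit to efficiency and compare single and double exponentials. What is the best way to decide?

**Best answer:** Traces like yours come from two sources of red light. Factor bound to the mRNA raises the acceptor, A, while lowering the donor, D. Factor adsorbed on the waveguide adds a rolling acceptor signal, even with only the green laser, and leaves the donor alone.

Efficiency, A/(A + D), rises either way. Your Markov fit can therefore invent events and join neighboring ones into long dwells, which could pass for a second bound state. Subtracting a constant cannot remove a signal that wanders. Redo the assignments so that they require a donor drop.

1. Correct both channels for background and bleed-through. Red drift over a steady donor confirms sticking.
2. Remove donor blinks and bleaching, which would otherwise score as binding. Recognize them by the donor reaching background, below its bound level. Total intensity is a poor guide because stuck protein inflates it.
3. Find each molecule's unbound donor intensity, D0, from the median of its upper plateau.
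4. Compute **M = A × (D − D0)²** frame by frame. Sticking leaves the squared term near zero, while binding makes both factors large.
5. Choose one threshold for each trace and call frames above it bound. Start at one eighth to one quarter of M in clear events, provided that clears the noise. Never pool raw M across wells, since it scales with brightness cubed.
6. Overlay the calls on your waviest traces. Every event should start and finish with opposing steps.
7. Now extract the dwells and compare your exponential models by maximum likelihood, penalizing the extra parameters.

M needs a stable D0 and a clear donor drop, so it could miss a second state with low FRET. It also rests on example traces from one protein–RNA system. Validate it with a nonbinding RNA and 750 nM labeled factor, which should give essentially no events. A protein-free control cannot reveal sticking.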